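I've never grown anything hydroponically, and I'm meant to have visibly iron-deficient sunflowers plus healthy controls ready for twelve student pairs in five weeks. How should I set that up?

Grow them in aerated tubs of half-strength Hoagland solution, then withhold iron from half for the last two weeks. Sunflowers usually yellow within seven to ten days. Aim for eighteen plants per treatment, giving each pair one of each, plus spares.

1. This week, gather six opaque 10 litre tubs with lids, an aquarium pump, airstones and foam collars. Cut six holes per lid. Buy or make Hoagland without iron, with Fe-EDTA as a separate stock. Check the micronutrients, since many mixes and most ready-made fertilisers contain iron.
2. Four weeks before class, sow about sixty seeds of one variety, preferably dwarf, in rinsed perlite moistened with deionised water.
3. A week later, rinse the roots and transfer 36 similar seedlings to quarter-strength solution with 20 micromolar Fe-EDTA. Keep the roots submerged and the collars dry. Provide 22 to 25 °C and 16 hours of bright light, around 300 micromoles per square metre per second.
4. Two weeks before class, move to half strength. Give three tubs 50 micromolar Fe-EDTA and three none, rinsing the roots and tubs well with deionised water first.
5. Make all solutions with deionised water, adjust to about pH 5.8, and replace them twice weekly. Aerate continuously and top up with water between changes. Handle the minus-iron tubs first to avoid carrying iron across.

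Look for yellow young leaves with greener veins above older leaves that stay green. If nothing shows after a week, check for stray iron, renew the solution and add about 5 millimolar sodium bicarbonate to the minus-iron tubs, letting the pH rise to make traces less available. If leaves turn white or start browning early, 1 to 2 micromolar Fe-EDTA will help keep them going.

Sow a second batch five days after the first if you have room. It covers beginner's losses and lets you choose the best symptoms on the day.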